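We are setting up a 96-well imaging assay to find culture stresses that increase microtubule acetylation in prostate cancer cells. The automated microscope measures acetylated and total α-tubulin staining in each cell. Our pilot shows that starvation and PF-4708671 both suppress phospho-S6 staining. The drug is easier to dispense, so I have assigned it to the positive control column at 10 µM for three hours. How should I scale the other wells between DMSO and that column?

Make starvation your positive control, because the drug column will probably be dimmer than DMSO and would turn your scale upside down. Matching phospho-S6 signals conceal different states of S6K1. Starvation leaves it dephosphorylated at Thr389, whereas PF-4708671 makes phosphate accumulate there despite blocking the enzyme. The working explanation is that dephosphorylated, cytoplasmic S6K1 helps maintain acetylation and that the drug shrinks this supply.

The expected dimming rests on blots from a single cell line, so devote one plate to checking it. Include starved wells, several drug doses at three hours and several exposure times at 10 µM, all with matched controls. Divide acetylated by total tubulin intensity in each cell, take the well median, and divide by the control value. Starvation should score above one and the drug below one.

Blot parallel wells for phospho-Thr389 and total S6K1. A stronger Thr389 band with weak phospho-S6 means that the drug is working. You can also image nuclear and cytoplasmic S6K1, although relocation remains an unproven explanation for the acetylation change.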